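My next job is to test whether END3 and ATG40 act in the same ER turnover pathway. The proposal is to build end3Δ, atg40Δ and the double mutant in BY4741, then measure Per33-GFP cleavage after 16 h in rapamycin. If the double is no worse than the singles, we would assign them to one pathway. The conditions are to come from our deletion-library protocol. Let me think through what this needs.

The inference requires living cells with room to get worse. Newly made end3Δ is too damaged to analyze after 16 h in rapamycin. If both it and the double die, their blots could match whatever the relationship between the genes.

The library strain gives false reassurance because it looks much healthier. I suspect a suppressor, though nobody has confirmed one. The comparison is also only by eye and with one library strain, so I want my own counts.

First I'll test the library strain by PCR and discard it if END3 is present. Next I'll compare it with the parent and two independent knockouts at high temperature. If both knockouts are sensitive and it is resistant, I'll plan from the knockouts. Then comes the deciding step, which is counting dead cells after 3 and 16 h in 200 ng/mL rapamycin, including the double mutant.

If they die, I'll ask instead whether End3 and Pan1 are needed for Atg40 to associate with Atg11. Severe actin-patch defects in general seem to tolerate long rapamycin treatment poorly, if only anecdotally, so degrons won't justify returning to overnight incubation. I'll deplete both proteins with 250 μM IAA for 90 min, add rapamycin, and score Atg40-Atg11 colocalization at 3 h. My controls will be vehicle, pre-rapamycin and IAA-treated wild type. The controls must show a rise, and the depleted cells must be alive. Joint depletion prevents that rise, which connects these proteins to an early Atg40 step. It isn't an epistasis test, since I can't score Atg40 in atg40Δ.

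For degradation, I can combine atg40Δ with myo5Δ, which remains assayable at 16 h, after checking the double's survival. That addresses the contact-site pathway rather than END3 itself. I'll keep the original comparison only if all the fresh strains survive the night.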